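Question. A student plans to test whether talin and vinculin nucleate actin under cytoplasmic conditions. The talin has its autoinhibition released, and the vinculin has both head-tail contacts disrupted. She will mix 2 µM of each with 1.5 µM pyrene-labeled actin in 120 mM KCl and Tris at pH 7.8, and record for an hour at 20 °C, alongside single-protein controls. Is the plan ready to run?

Model answer. Incomplete activation is the obvious concern, but both constructs carry the necessary changes. The weakness is that the assay imitates its target environment in only one respect. A partial imitation can be harsher than the real thing, since it may import an inhibitory condition and omit those that compensate.

Her KCl weakens electrostatic binding, and she lacks the warmth and lower pH that probably supply extra nuclei for the complex to stabilize. She should expect no stimulation, and might wrongly decide that the pair cannot nucleate at cellular ionic strength.

The plan is therefore not ready. In cool, alkaline buffer, 75 mM KCl already erases this activity, although it is strong in 100 mM at 37 °C and pH 7.0. She should adopt those three values together, set the pH at 37 °C, and check the temperature inside the cuvette. A second set at 25 mM KCl, pH 7.8 and 20 °C will test whether her complex is active. Only after a positive warm result should she raise KCl toward 150 mM.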